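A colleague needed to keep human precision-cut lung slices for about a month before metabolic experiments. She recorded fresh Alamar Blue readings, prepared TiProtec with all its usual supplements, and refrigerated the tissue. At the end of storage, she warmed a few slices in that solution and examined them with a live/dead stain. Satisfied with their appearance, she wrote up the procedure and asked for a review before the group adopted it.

The procedure needs a different solution and a different acceptance test. Her stain shows that membranes survived, but her experiments require active metabolism. After a month, lung slices stored and rewarmed with the iron chelators deferoxamine and LK 614 can stain just as well as chelator-free slices while being around five times less active. A two-week pilot would also miss this, because the gap opens later.

She should remove both chelators from the month-long protocol. As that recommendation has a small evidence base and may not extend to diseased lungs or thinner slices, she should verify it before adoption.

To do so, she should randomize punches from the same slices between formulations and store them for the full month. After three hours at 37 °C in their storage solution, triplicates should receive Alamar Blue for two hours. The deciding value for each donor is 100 × (stored signal − blank) / (fresh signal − blank).

Where scheduling allows, two weeks or less remains preferable, since a month costs about half the activity even without chelators.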